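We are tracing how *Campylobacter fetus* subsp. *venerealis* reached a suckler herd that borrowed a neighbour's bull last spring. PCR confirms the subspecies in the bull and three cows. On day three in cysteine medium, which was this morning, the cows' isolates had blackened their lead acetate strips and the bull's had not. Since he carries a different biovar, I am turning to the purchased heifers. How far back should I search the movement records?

Reincubate the bull's culture microaerobically at 37 °C and read it on day five before you clear him. About one in five intermedius isolates looks negative on day three, and most of those turn within two more days, so the mismatch may vanish. If his strip stays white, run the L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis. Late blackening with a clean uninoculated control, or a 714 bp band, keeps him a suspect without proving transmission. Settle that before redirecting the search.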